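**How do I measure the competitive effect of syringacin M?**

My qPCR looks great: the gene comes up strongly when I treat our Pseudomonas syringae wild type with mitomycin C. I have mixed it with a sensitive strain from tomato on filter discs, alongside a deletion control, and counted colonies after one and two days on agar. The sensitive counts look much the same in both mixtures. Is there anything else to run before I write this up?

**Best answer**

Dry the discs once the mixed cultures are established, then let the survivors regrow on fresh medium. Your qPCR shows transcription, but the protein is probably trapped, as no dedicated lysis gene is known for it. Drying lets it out, apparently from dying producers.

Leave out the mitomycin C. Spot 5 µL of each 1:1 mixture (OD600 0.01) onto discs on King's B with a 0.5% agar, 1 mM CaCl₂ overlay. After 16 hours at 28°C, move them to a bare, open dish in a sealed tub containing saturated MgCl₂. Allow 4 hours at room temperature, aiming for a roughly 100-fold loss of viable producers. Without rinsing, put them on new overlay plates at 28°C and count selectively at 48 hours from spotting.

Report log10(sensitive CFU with deletion control / sensitive CFU with wild type) for both dried and undried discs. Only the dried set should be clearly positive. Make sure the wild type and deletion strain bounce back equally. This behaviour is documented for just one strain pair, so let those controls tell you whether yours follows it.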